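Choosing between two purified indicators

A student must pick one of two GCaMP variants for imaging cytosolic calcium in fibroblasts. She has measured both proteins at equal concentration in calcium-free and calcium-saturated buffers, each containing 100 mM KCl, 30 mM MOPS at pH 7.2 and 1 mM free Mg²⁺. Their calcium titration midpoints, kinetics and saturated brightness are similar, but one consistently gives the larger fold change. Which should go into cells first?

Such rankings can mislead when the buffers lack magnesium. Cytosolic Mg²⁺ can raise a GCaMP's calcium-free fluorescence severalfold without altering its saturated signal, and even point mutants can differ greatly in this response. Here, however, both buffers already contain 1 mM free Mg²⁺, close to the cytosolic level, so the readings include the effect. The student should calculate R = Fsaturated/Fcalcium-free directly from her data, with no correction. She can then take the variant with the larger R forward as her first choice for the usual confirmation in fibroblasts.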